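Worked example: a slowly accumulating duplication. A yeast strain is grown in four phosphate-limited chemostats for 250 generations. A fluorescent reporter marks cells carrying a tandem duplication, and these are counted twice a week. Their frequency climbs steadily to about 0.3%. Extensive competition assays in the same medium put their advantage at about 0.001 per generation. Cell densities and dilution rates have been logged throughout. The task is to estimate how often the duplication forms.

A Wright–Fisher fit is suitable here. With strongly selected chemostat variants, near s = 0.1, that model overstates formation rates roughly three- to fivefold, and an explicit chemostat model is needed. This duplication has s near 0.001, where the two models perform comparably.

Proceed as usual. Match the effective population size to the culture, let the competition assays inform the prior on s, and give the rate a broad log-uniform prior. Fit each vessel separately, inspect the predicted trajectories, and report each rate with its credible interval, uncorrected.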